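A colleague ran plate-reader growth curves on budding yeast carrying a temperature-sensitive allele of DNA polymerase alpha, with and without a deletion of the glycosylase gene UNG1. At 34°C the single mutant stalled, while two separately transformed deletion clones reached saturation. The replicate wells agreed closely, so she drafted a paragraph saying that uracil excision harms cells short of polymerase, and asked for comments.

Curves like these can arise when a sick, mutation-prone strain is overtaken by variants that have regained the unstable protein. Both clones faced that selection, so their agreement cannot establish the cause. Before keeping the paragraph, she should shift the wild type, the single mutant and both assayed clones to 34°C until the single mutant's polymerase is depleted, then immunoblot with a loading control. If the polymerase is back, she should report rescue associated with restored protein and backcross before blaming a suppressor. If it stays low, her explanation remains possible but needs genetic confirmation.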